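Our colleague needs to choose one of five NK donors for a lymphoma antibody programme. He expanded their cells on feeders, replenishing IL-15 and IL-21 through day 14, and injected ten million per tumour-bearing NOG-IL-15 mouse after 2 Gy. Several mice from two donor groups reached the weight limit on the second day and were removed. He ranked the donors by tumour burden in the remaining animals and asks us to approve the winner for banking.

The ranking cannot yet support that decision. NK cells taken directly from cytokine culture can cause acute weight loss that varies by donor and worsens with irradiation. The removals were therefore probably not random, and comparing survivors mixes antitumour activity with tolerance of the preparation. He could be discarding a useful donor.

He should repeat the comparison with rested cells. He needs to grow a surplus, wash every donor's culture on day 12, and reseed without any cytokines, IL-15 included, until day 14. This can prevent the reaction while preserving engraftment and antibody-dependent activity. Doses should follow a fresh viable count, with CD69 reduced and CD16 retained relative to unrested cells.

His radiation dose was probably also too high. He should start at 0.9 Gy, four days before transfer.

Support for this approach is limited and varies between laboratories, so each donor needs a pilot with daily weights and irradiation-only controls. If the cells still cause losses, he can extend everyone's rest towards four days, viability permitting. He should rank donors once the groups stay intact.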